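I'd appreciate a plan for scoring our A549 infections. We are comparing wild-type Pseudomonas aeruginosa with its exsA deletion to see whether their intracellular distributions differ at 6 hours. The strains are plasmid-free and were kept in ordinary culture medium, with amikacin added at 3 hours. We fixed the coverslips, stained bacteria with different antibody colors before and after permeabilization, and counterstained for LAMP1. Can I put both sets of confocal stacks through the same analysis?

You can use one analysis for both. Identical labeling can distort this comparison when arabinose is used to induce plasmid GFP in living bacteria, because that can weaken type III secretion and reduce wild-type spread through the cytoplasm. Your bacteria had no inducible plasmid and received their label after fixation, so labeling could not have changed where they went.

1. Hide the strain names and set common thresholds using your staining controls.
2. Exclude bacteria stained before permeabilization, since these were accessible from outside. Count those stained only afterward as internal.
3. In intact-looking invaded cells, record bacteria enclosed by LAMP1 and bacteria dispersed through the cell. Inspect the full stack, and remember that absence of LAMP1 alone does not prove a cytoplasmic location.
4. Calculate the fraction of invaded cells with each pattern for every independent infection, and compare the strains across those replicates.

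Antibody staining detects bacteria whether or not their secretion genes are active. Report the result as the distribution in cells still attached at 6 hours.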